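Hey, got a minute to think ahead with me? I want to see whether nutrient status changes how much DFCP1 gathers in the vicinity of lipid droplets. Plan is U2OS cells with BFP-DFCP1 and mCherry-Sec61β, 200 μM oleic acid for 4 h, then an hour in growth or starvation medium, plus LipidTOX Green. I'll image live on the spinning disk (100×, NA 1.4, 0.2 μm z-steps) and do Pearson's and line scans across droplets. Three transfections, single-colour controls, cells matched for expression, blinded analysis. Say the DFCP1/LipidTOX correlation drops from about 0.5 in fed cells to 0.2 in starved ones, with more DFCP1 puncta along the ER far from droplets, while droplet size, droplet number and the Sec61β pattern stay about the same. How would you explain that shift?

I'll start with what the medium swap does besides removing nutrients. Serum albumin binds lipophilic dyes, and growth medium adds fluorescent background, so LipidTOX contrast could differ between conditions. To take a correlation from 0.5 to 0.2 through noise alone, though, the starved images would have to deteriorate badly. Removing serum should, if anything, improve staining, and the unchanged droplet counts and sizes argue against a large loss. Oleate and its carrier are withdrawn from both groups, and a staining change wouldn't create new puncta in the BFP channel.

Next I wonder about the expressed labels. Excess Sec61β can reshape the ER, and excess DFCP1 can alter ER contacts with droplets. But expression is matched and the Sec61β pattern stays similar, so a rearrangement large enough to carry DFCP1 away passively seems unlikely. The single-colour controls cover leakage from LipidTOX into the other channels.

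Then there is what Pearson's actually measures. Bright new puncta away from droplets lower the coefficient even if the amount on droplets stays constant, so I wouldn't translate this into a 60% loss. Those puncta could draw on diffuse DFCP1 as well as the droplet pool. That limits the quantitative claim, but it is still redistribution, and your line scans will show how much the droplet rims dim.

I would explain the shift as starvation redirecting DFCP1 from a droplet-associated distribution towards autophagosome initiation sites on the ER. In fed, oleate-loaded cells, it gathers at droplets and their ER contacts. Starvation inhibits mTORC1, activating ULK1 and VPS34, and the resulting PI3P recruits DFCP1 through its FYVE domains well within your hour. The distant puncta are therefore most likely omegasomes, which WIPI2 labelling or VPS34 inhibition could confirm. Your optics won't separate the droplet surface from closely apposed ER, but a claim about the vicinity of droplets doesn't require that.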